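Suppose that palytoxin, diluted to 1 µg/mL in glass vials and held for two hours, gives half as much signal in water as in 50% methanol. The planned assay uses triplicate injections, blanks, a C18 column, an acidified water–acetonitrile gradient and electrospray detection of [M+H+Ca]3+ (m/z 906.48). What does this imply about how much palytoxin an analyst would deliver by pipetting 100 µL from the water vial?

Routine LC–MS quantification was developed largely on small molecules that stay dissolved, pass through the column as one species and ionize reproducibly. Palytoxin is a large amphiphile with a basic amine, measured here as a metal adduct, so each assumption needs examining.

Self-association in water could put material into dimers or trimers outside the monitored mass, making a full aliquot look half empty. However, about half the toxin would have to remain associated through chromatography and electrospray. At roughly 0.4 µM, followed by elution in acidified acetonitrile–water, noncovalent assemblies should dissociate, so this explanation is unlikely.

The calcium adduct represents only part of the ion population, and its share depends on available calcium. Yet both samples elute in the same mobile phase, well after the injection solvent and most vial-derived salts. A reproducible twofold difference in ionization is therefore also unlikely.

The assumption that the analyte stays in solution is weaker. Palytoxin can adsorb to glass from water, while methanol helps keep it dissolved. For an illustrative 1 mL fill wetting roughly 5 cm², losing half requires about 0.1 µg/cm². That is roughly monolayer coverage, so wall loss is plausible at this scale. A pipette, like the autosampler needle, samples only the liquid and leaves adsorbed material behind.

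The likeliest reading is therefore that the water contains about 0.5 µg/mL, and 100 µL delivers roughly 50 ng rather than the nominal 100 ng. This assumes essentially full recovery in 50% methanol and little further loss on the tip. Adding an equal volume of methanol to the original vial should restore much of the dilution-corrected signal, whereas adding it to a withdrawn aliquot should not. Analytical standards are best kept in 50% methanol.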